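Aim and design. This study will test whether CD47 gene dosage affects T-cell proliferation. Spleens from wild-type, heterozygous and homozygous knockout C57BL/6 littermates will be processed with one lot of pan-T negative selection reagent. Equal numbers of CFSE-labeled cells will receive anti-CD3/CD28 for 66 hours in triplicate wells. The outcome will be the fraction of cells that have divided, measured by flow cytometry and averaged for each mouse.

Every genotype will be stained for CD3, CD4, CD8 and NK1.1 at isolation and at 66 hours. Seeding will equal the target T-cell number divided by the CD3+ fraction, and the primary analysis will use NK1.1-negative CD4+ and CD8+ events.

An all-live-cell analysis risks confounding, because immature NK cells negative for CD49b, CD11b and B220 evade depletion through those antigens. In knockouts they are both more numerous and more proliferative during stimulation. Because the resulting bias remains unmeasured, we will report each mouse's CD3−CD4−CD8− NK1.1+ percentage alongside its gated and ungated outcomes.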